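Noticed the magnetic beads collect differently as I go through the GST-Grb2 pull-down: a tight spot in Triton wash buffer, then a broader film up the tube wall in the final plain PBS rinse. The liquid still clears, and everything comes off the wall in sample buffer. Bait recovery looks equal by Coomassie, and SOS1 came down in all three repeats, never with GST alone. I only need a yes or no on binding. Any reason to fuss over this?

No, there's no reason to fuss. Magnetic beads commonly spread into a film in plain PBS because, without detergent, they cling more to the plastic. Your liquid clears and bait recovery is even, so you aren't losing a meaningful amount.

SOS1 coming down with GST-Grb2 in all three repeats, and never with GST alone, is a yes on binding. If the film makes pipetting awkward, 0.01 to 0.02% Tween-20 or Triton in the last rinse should tighten the spot. Otherwise, keep the protocol as it is.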